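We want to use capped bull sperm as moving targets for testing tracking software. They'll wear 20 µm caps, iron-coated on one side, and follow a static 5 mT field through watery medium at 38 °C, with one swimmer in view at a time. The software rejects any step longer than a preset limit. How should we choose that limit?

Swapped identities are the usual tracking worry, but a lone swimmer rules them out. What matters more is that your steering acts on a body attached to a flexible motor. Such a motor can change its stroke when its mounting is restrained, so setting direction may also set speed.

Here the field holds the cap, and the cap holds the head. A limit drawn from unsteered swimmers could reject real steps and make sound software look faulty.

Expect guided speed to be roughly 1.6 times the field-free value, at the same beat frequency. The probable reason is that curbing the head's side-to-side rotation alters the tail's waveform. The factor rests on limited evidence, so film several swimmers with and without 5 mT, at about 500 frames per second for three seconds. Resample the field-on tracks at your tracker's frame interval, keeping the sideways wobble, and put the limit comfortably above the longest genuine step.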